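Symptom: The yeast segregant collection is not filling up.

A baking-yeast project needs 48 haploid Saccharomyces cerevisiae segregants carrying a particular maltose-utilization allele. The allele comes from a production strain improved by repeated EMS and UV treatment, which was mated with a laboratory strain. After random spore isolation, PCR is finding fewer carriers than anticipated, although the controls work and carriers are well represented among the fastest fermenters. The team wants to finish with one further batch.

A hasty estimate would order two colonies for every missing carrier, and could leave the collection short again. It treats equal segregation at meiosis as equal recovery on the plate. Mutagenized strains often harbour translocations and harmful mutations, and an allele linked to one may be lost along with the spores that die. Random isolation does not correct that loss.

1. Review both strain histories. Repeated EMS and UV treatment is enough reason to treat 1:1 as unverified, although it does not prove that the ratio is distorted.

2. Measure the carrier fraction, p, among unselected viable haploids from this same diploid. This step has the greatest effect on the budget. Use existing counts if they are unselected, or genotype 50–100 isolates, and calculate a binomial interval. Do not borrow a ratio from another cross. If counting must wait, assume a pessimistic value and store spare spores.

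3. Do not estimate p from the fast fermenters alone. An allele that helps fermentation can be concentrated among them while being scarce in the population you pick from.

4. Let k be the number of carriers still needed. Expect to genotype k/p isolates, and obtain about 95% assurance with the smallest n satisfying np − 1.645√(np(1−p)) ≥ k − 0.5. Repeat with the lower confidence limit. For example, if all 48 were needed and p were 0.35, you would need about 137 on average and 165 for assurance. A lower limit of 0.25 would raise that to 234.

5. Divide n by the share of picked colonies that become usable haploid cultures.

6. Spread spores thinly on nonselective medium, wait for late colonies, and take all colonies from each plate used. Otherwise, growth differences may skew the sample further.

7. Genotype with both parents as controls, and compare the final fraction and its interval with your planning value. A confirmed shortage does not establish its cause. Tetrad dissection can show whether it accompanies spore death.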